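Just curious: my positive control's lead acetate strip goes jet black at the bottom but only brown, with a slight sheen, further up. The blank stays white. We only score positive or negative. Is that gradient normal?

Yes, that's normal, and with a white blank your control is a clear positive.

Hydrogen sulfide rises from the culture and reacts with the first lead acetate it meets, so the bottom of the strip takes most of it and less reaches the paper above. The product is lead sulfide all the way up. A heavy deposit looks jet black, while a thin one looks brown, and it often has a silvery or metallic sheen.

There's no need to change anything. For positive or negative scoring, I'd read the strips like this:

1. Look at the lower end, because that's where a reaction shows first. Any definite brown or black there is positive, even if the rest of the strip is white.
2. Compare faint results with the blank against a white background in good light. A weak producer may give only a brown edge, much like the upper part of your control.
3. Call a strip negative only if it matches the blank at the end of the full incubation and the culture has grown well. Poor growth means a repeat.

The gradient also shows why strip position matters. Hang each one at about the same height, close to the medium but not touching it, since a strip set too high can miss a weak producer and one that dips in can inhibit growth. If you ever train someone to read these, a photo of this control beside the blank makes a handy reference, as it shows the whole range of colours that count as positive.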